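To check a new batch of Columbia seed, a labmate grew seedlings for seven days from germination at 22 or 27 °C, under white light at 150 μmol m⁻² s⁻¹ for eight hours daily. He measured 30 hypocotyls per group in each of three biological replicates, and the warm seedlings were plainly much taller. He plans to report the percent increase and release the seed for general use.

Rejecting this assay for its bright light would waste a sound experiment. Bright light lets CRY1 mask the response when seedlings are warmed from germination in continuous light or long days. Those conditions call for dimming to about 10, or four cool days before warming at 100. His plates had sixteen-hour nights, under which wild type can roughly triple in length even at 150. He should proceed as planned, calculating 100 × (L27 − L22)/L22 from the mean lengths, reporting those lengths alongside it, and releasing the seed.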